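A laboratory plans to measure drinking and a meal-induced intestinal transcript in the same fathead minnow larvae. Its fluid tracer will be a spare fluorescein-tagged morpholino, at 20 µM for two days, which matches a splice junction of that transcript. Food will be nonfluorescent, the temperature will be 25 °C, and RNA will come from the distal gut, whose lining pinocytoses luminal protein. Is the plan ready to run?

Glowing food often confuses tracer measurements, but this diet does not fluoresce.

The less obvious feature is that an active molecule is being treated as inert because it cannot cross membranes. That assumption is unsafe beside cells that continually engulf their surroundings. They accumulate dissolved material, and only a little need leave their vesicles to act.

The distal gut lining is such a tissue, and the tracer is directed against the very transcript being measured there. It may lower the correctly spliced message, making a normal meal response look weak. Retained label could also be mistaken for fluid still in the lumen.

Interference is only a suspicion in minnows, but the route works in zebrafish. From 6 days post fertilization, immersion in 20 µM ordinary morpholino for 24 hours before and throughout a challenge produces partial knockdown that can alter a response. Uptake is restricted to pinocytic mid-intestinal enterocytes, and requires no injection, gavage or carrier.

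The plan should therefore be revised. Measure drinking in separate siblings, using a tracer with no RNA target. Before using the spare oligo for anything else, soak one group in it and another in a tagged control, both at 20 µM. Sort fluorescent cells from pooled intestines and compare splicing by quantitative RT-PCR. A specific fall would identify the supposed tracer as a local knockdown reagent.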